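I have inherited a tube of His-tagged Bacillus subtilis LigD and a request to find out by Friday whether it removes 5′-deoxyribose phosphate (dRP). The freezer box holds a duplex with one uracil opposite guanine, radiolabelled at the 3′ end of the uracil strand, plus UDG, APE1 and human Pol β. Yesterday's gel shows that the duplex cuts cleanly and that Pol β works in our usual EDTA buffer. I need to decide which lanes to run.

What will LigD actually see? UDG and APE1 leave a one-nucleotide gap beside the dRP. Pol β accepts that, but this LigD releases dRP detectably only once the gap is filled. Although the lyase chemistry needs no metal, filling does, so our usual buffer could give me a false negative beside a perfect control.

I will therefore drop the excess EDTA, add 0.6 mM MnCl₂, and compare no nucleotide, 10 µM dCTP and 10 µM CTP. I will incubate 60 nM enzyme with 1 nM DNA for 30 minutes at 30°C, reduce with 100 mM fresh NaBH₄ on ice, and run 20% urea-PAGE.

The ligase may already be adenylated, and CTP favours sealing. My released fraction is thus the sum of 5′-phosphate, adenylated and ligated bands, divided by that sum plus remaining dRP. Matched lanes without LigD will correct for spontaneous loss and uncut DNA, and the sealed band should survive alkali.

The filling requirement rests only on endpoint gels, so I will also order a pre-filled nick with a dangling uracil. After UDG treatment, it should work without metal or nucleotide.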